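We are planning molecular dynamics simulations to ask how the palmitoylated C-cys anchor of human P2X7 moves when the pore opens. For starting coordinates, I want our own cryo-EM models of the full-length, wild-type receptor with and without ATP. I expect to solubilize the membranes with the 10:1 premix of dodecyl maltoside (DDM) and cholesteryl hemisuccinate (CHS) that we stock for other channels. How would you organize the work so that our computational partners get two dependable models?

Most people would reach for the premix or a rodent protocol and refine all the good particles together. With human P2X7 at low CHS, that can leave the cytoplasmic cap, anchor and ballast barely visible beneath a well-resolved channel. Your simulations would then begin from guessed coordinates in the very region you care about.

Start instead by extracting with 40 mM DDM and about 17 mM CHS Tris salt. That is around 2:1 by weight, with about double the CHS used for mouse. Although the role of CHS remains unproven, this recipe delivers cytoplasmic density in both states you need.

Homogenize beforehand in Tris-buffered saline with 15% glycerol. For the affinity column, use Tris-buffered saline at pH 8.0 with 5% glycerol, 1 mM DDM and 0.2 mM CHS. Gel filter in CHS-free buffer containing 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM.

Freeze apo and ATP-bound samples from that batch, build each anchor into its own density, and send those coordinates to your partners.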